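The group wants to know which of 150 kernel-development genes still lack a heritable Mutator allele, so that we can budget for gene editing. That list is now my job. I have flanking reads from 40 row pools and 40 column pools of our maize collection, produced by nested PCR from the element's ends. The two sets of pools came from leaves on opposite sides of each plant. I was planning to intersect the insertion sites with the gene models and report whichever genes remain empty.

In these libraries, read yield varies enormously from junction to junction, even across one insertion, yet stays fairly consistent for the same insertion in different pools. Small efficiency differences compound with every PCR cycle. If I demanded both ends or a normal-looking count, I would declare genes empty and pay to edit them when we already own alleles.

The insertion calls therefore come first. I will move reverse-read starts eight bases left for the nine-base duplication and add the ends together, letting either suffice. After scaling counts by mean pool total divided by each pool's total, I will set a low threshold from unrelated pools' background. Passing in just one row and one column identifies a likely germinal allele, however modest its counts. Sites in several rows and columns also count, pending genotyping to find the carriers. Single-axis hits are probably somatic and will not fill a gene.

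Only then will I list the empty genes. Before we cancel any edit, I want that allele confirmed in progeny, weak and one-ended ones included.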